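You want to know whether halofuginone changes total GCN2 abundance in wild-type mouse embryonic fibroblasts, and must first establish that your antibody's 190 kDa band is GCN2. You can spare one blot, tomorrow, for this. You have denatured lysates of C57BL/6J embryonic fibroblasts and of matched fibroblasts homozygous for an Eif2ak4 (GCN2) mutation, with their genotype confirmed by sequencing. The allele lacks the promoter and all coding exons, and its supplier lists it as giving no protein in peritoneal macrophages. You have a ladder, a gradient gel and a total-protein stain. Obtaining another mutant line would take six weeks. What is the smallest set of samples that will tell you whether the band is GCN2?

GCN2 has about 1,650 residues, so 190 kDa is the expected position, but a ladder places a band there only to within perhaps 10 to 20 kDa. Many proteins fit that window. Identification has to come from removing the gene, where the expected change is from full signal to none, far larger than ordinary loading errors of 10 to 20 percent.

The supplier's evidence comes from macrophages, which would matter if the allele could behave differently in fibroblasts. Exon skipping or an alternative start can rescue a partial deletion in one cell type and not another. Here, however, the promoter and every coding exon are absent, and the genotype is confirmed. No template remains for any GCN2 product, so waiting six weeks for a second line would buy essentially nothing.

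An unrelated protein could disappear because its expression depends on GCN2, but it would also have to cross-react with this antibody, migrate at the same size and fall almost to zero in matched cells. That coincidence is remote. Poor transfer of a large protein is a more ordinary way to lose a band, and adjacent lanes with the available total-protein stain will reveal it. Around 20 to 30 µg per lane should suffice.

Halofuginone-treated samples would address the later abundance question, but are unnecessary for identifying a band already visible in wild-type lysate. A dilution series likewise belongs to quantification, since this comparison asks only about presence or absence.

Run two samples, untreated wild-type and mutant fibroblast lysates, equally loaded in adjacent lanes beside the ladder, and confirm comparable high-molecular-weight transfer with the total-protein stain. If the band is present in wild type and absent from the mutant, accept it as GCN2 with high confidence. Any band persisting in the mutant is not GCN2.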